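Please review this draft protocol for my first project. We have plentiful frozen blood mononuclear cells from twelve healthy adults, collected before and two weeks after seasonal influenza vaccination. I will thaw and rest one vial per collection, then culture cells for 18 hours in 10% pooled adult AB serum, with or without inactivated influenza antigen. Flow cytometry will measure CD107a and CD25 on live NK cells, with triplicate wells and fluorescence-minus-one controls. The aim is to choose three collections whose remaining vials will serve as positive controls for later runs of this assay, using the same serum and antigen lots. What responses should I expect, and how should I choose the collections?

We can start with what the markers record. Surface CD107a marks degranulation, while CD25 rises after activation through cytokines or receptors such as CD16. Influenza antigen can drive both through IL-2 from memory T cells, cytokines from accessory cells and complexes with antibody. We should therefore expect both markers to rise above the antigen-free wells in most collections, with wide variation between donors.

Pooled adult serum almost certainly contains influenza IgG, and adults generally have memory T cells from earlier exposure. We may well see strong responses before vaccination and only a modest increase afterwards, particularly as the donors' own plasma has been washed away, although findings on how much vaccination adds are mixed. That would complicate attributing a response to the vaccine. But we only need cells that respond reliably in this assay, and later runs will use the same serum and antigen lots, so an antibody-driven response serves us perfectly well.

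Could a collection look positive without responding to antigen? Thawing stress can raise background, and dead cells bind antibodies nonspecifically, but resting, live gating and the antigen-free wells cover those possibilities. We could also miss real degranulation as CD107a is internalized, which the usual staining method handles by including the antibody during culture and monensin for the final few hours.

Our triplicates measure variation within one thaw, so the top performers may look a little less impressive next time. With 24 collections to choose from, that is unlikely to turn a strong responder into a negative one, and their exact ranking doesn't matter.

We can go ahead as drafted, with little risk of choosing unsuitable controls. We should take the three collections with large background-subtracted increases in both markers, low background, tight triplicates, good viability and ample NK events, whether they were drawn before or after vaccination.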